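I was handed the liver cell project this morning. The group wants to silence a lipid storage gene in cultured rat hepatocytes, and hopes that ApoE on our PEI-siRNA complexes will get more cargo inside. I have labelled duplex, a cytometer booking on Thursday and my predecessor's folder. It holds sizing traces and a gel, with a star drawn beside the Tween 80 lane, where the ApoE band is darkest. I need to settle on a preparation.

Bound protein and good sizing traces cannot tell me whether a polyplex enters cells. Tween 80 is polysorbate 80, which suits solid particles but can wipe out polyplex uptake even as it increases ApoE binding. That starred lane could be my worst option.

I'll drop the Tween, then. I'll mix PEI into siRNA at N/P 7 in 10 mM HEPES, pH 7.2, wait half an hour, and give it another hour on the bench with 12.5 µg/mL ApoE. Each well of a 24-well plate gets 50 pmol for 24 hours, serum-free, and I'll quench with trypan blue before acquisition. I need free duplex and volume-matched plain complexes alongside.

What I know comes from one glioma line, so hepatocytes might differ. A few wells of complexes with Tween but no ApoE will tell me whether the surfactant hurts here.

I shouldn't hope for much from PEI, or panic if Coomassie shows no band. If uptake and silencing disappoint after titrating ApoE, I'll ask for a more hydrophobic polymer.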